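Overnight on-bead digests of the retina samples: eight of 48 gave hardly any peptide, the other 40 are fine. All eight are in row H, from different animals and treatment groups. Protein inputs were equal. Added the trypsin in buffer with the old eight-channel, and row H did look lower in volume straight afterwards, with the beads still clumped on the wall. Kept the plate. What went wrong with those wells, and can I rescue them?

Most likely the row H channel underdelivered, leaving too little trypsin and liquid to cover the beads. The protein should still be on them, so rescue is likely.

Add the full volume of fresh buffer and trypsin (about 1:25 enzyme to protein) with a good single-channel pipette. Wash the beads off the wall, disperse them, sonicating briefly if needed, then seal and shake at 37°C for four hours to overnight. If acidified, restore pH 8 first. Pool with the first digest and measure peptide.

Weigh water from each channel to confirm the fault before reusing that pipette. If it passes, suspect a loose tip, or edge evaporation from poor sealing.

Flag these eight in the analysis, and if they remain low or cluster apart, prepare them again from leftover lysate.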